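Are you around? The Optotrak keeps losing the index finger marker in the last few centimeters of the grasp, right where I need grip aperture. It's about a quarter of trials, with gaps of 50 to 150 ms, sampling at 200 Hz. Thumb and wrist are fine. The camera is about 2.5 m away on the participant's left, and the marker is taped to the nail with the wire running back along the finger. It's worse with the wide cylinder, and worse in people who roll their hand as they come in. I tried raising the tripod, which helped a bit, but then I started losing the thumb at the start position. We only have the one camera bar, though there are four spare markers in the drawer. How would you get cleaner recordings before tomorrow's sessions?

Most likely the nail is turning away from the camera or passing behind the cylinder.

1. Check with a slow, rolled grasp of the wide cylinder, watching from the camera's position. If the marker is visible but tilted away, wedge it toward the camera with putty.
2. If it's hidden, mount three spares in a triangle on a light, rigid stalk fixed to the fingernail, clearing the cylinder. Calibrate the fingertip against them, and check that 200 Hz is still available.
3. If gaps persist, try moving the camera toward the front at an intermediate height, rotating the start posture to keep the thumb visible. Redo the coordinate alignment.

Run 20 test grasps tonight. Spline only gaps up to about 50 ms, never across peak aperture, and repeat failed trials.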